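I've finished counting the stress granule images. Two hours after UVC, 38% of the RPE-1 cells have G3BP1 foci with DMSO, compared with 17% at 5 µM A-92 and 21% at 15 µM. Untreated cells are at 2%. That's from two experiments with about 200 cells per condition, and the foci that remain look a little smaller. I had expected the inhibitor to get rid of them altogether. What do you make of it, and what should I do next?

This looks like a real partial effect, with A-92 removing about half the response. UV granules depend only partly on GCN2 and don't require eIF2α phosphorylation, so I wouldn't expect complete loss. With two experiments, treat 17% and 21% as indistinguishable.

I'd next blot phospho-eIF2α and total eIF2α at each dose, with and without UV, and image a third replicate with inhibitor-only controls and 200 nM ISRIB, which should change little if the foci are eIF2α-independent. That should separate three explanations:

1. Most likely, the remaining foci form independently of GCN2. Phospho-eIF2α would be back at baseline. You could then use 5 µM and report partial dependence. Don't raise the dose to clear phospho-GCN2 Thr899, which can persist when A-92 has already blocked eIF2α phosphorylation. That may not hold in every system, so check against phospho-eIF2α in your cells.

2. Inhibition may be incomplete, leaving phospho-eIF2α elevated only after UV. Pretreat for an hour and restore the drug immediately after irradiation.

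3. The higher dose may be working against you, since A-92 can activate PERK at around 10 µM and above. If 15 µM alone raises phospho-eIF2α, stay within 1–5 µM, using the lowest dose that blocks the UV-induced rise.

Smaller foci would fit weakened assembly, but measure their area and number per cell with a fixed threshold before claiming that. Co-staining for eIF3 or eIF4G is also worthwhile, because UV granules often recruit these poorly compared with arsenite granules. If the drug results remain ambiguous, GCN2 knockout or knockdown is the cleanest way to settle its contribution.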